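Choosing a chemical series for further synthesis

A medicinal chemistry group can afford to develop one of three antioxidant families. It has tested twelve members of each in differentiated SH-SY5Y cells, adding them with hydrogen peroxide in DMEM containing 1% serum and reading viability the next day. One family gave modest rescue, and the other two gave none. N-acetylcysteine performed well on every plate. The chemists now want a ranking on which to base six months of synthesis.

The ranking must wait until the inactive families have been retested in Neurobasal. DMEM with 1% serum can mask substantial protection, so the group risks discarding its best series. N-acetylcysteine works in either medium and gives no warning of this.

1. Differentiate the cells for six days with 10 µM retinoic acid.
2. One day before exposure, change to serum-free, phenol red-free Neurobasal-A containing 0.4% antioxidant-free B27 and antibiotics. Keep parallel plates in high-glucose DMEM with 1% serum. If resources allow only one medium, choose Neurobasal.
3. Titrate peroxide in each. Expect a given dose to cause roughly twice the viability loss in Neurobasal. Include doses producing equal injury, since heavier damage leaves more room for rescue.
4. Check each compound alone for toxicity in every medium and differentiation state used.
5. Apply compound and peroxide together for 24 hours, without pretreatment. Space concentrations closely, because protective ranges are narrow. Include 1 mM N-acetylcysteine and, as a reference that responds to medium, 5 µM carnosic acid.
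6. Read WST-1 and LDH, using cell-free wells to detect interference. Within each medium, percent protection is 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone).
7. Give confidence intervals and test the compound-by-medium interaction. Significance in just one medium does not demonstrate a difference.

If carnosic acid fails in Neurobasal, examine its stock and the injury level before accepting any negatives. Otherwise, rank the families within each medium. Compounds that failed in DMEM and were never retested should be listed as "no protection detected in this medium at this injury level."

Support for this practice is limited to one laboratory and one responsive compound, and the cause is unknown. Neurobasal can also miss protectants and is not known to predict animal results better. The ranking therefore applies only to the cells, medium and insult used.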